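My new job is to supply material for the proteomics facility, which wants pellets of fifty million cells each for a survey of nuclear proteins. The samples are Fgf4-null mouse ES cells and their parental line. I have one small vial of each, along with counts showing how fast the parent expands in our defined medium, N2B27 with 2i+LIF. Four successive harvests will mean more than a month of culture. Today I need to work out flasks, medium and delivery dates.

For mass spectrometry, my instinct is to avoid serum throughout and scale both lines from the parental counts. That could leave me far short of mutant material. Cells without Fgf4 can lose much of their growth rate over extended serum-free culture in 2i+LIF, despite MEK being blocked in both genotypes. The shortfall compounds, since half the expected expansion at each of three passages gives an eighth of the pellet.

First, I will thaw the mutant onto fibronectin in medium containing 10% fetal bovine serum as well as 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. I will freeze reserves as soon as I can.

Second, I will carry a parental culture the same way. It does not need serum, but I do not want medium history to appear as a genotype effect.

Third, I will measure expansion, F, by dividing each harvest by the number plated. Doubling time over an interval t is t × ln(2)/ln(F), and 1:F is my thinnest allowable split. Serum may restore only part of the rate, so I will size the last k passages from recent mutant counts, seeding at least fifty million divided by F^k.

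Fourth, I will wash the harvest flasks and switch them to serum-free 2i+LIF at least one day before collection. This reduces serum signalling and also helps with bovine protein carryover.

Fifth, I will keep a running graph of cumulative doublings for each line. The slowdown is a practical observation from a single parental background, without reported growth curves, so I cannot predict its onset. A flattening graph would call for paired flasks with and without serum, preferably from independent clones.

If the facility forbids serum entirely, I will warn them of much lower yields, use gentler splits and longer intervals, keep the expansion short and hold a separate backup in serum.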